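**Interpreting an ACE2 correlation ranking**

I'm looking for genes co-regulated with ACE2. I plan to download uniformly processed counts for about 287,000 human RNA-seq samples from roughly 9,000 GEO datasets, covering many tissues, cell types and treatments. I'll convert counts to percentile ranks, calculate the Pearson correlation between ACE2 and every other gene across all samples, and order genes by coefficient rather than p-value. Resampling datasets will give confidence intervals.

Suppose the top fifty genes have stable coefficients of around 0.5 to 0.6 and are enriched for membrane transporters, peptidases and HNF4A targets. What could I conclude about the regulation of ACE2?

Across such a mixed collection, the biggest differences in expression are between tissues and cell types. ACE2 is abundant in small intestinal enterocytes and kidney proximal tubule, and low or absent in blood and many cultured lines. Any gene with a similar distribution will correlate with it, whether or not the two share a control mechanism.

Transporters, peptidases and HNF4A targets are just what those absorptive epithelia express, so tissue identity alone could produce your whole list. Percentile ranks reduce differences in scale but preserve this pattern. Resampling datasets shows that the pattern is reproducible, which it would be under either explanation.

To get closer to regulation, calculate correlations within datasets of a single tissue or cell type that expresses ACE2, then combine those estimates. Bulk biopsies will still vary in epithelial content, so purified cells or single-cell data aggregated by donor and cell type are preferable. Testing HNF4A itself would require perturbing it and measuring ACE2 early, before differentiation changes, ideally alongside evidence of binding near the gene.

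From this ranking, you could conclude that ACE2 tends to be expressed in the same kinds of samples as an absorptive epithelial gene programme. HNF4A would be a reasonable candidate to test, but you could not conclude that it regulates ACE2, or that the fifty genes are co-regulated with ACE2 within a cell type.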